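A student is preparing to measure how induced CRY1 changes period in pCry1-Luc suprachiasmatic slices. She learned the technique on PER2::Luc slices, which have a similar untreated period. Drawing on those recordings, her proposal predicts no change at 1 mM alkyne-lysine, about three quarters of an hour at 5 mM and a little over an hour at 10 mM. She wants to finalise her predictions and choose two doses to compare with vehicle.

**Should her predictions stand?**

No, she should raise each by about 0.7–1 h, which roughly doubles the upper two. PER2::Luc replaces a binding partner of CRY1 with a fusion protein, and that line seems less sensitive to extra CRY1 than pCry1-Luc, where PER2 is native. Matching baselines do not establish matching sensitivity.

**Is 1 mM worth including?**

Yes, it may now lengthen the period by most of an hour. The lowest effective dose can differ between lines, so multiplying an old null result is no guide. She could pair it with 5 mM, since 10 mM can damp some rhythms beyond measurement.

**How many slices does she need?**

She should power for a discounted low-dose effect, such as 0.6 h. For two comparisons with vehicle at 80% power, n is about 19 × (SD/effect)² + 1, giving 15 per group if the SD is 0.5 h. The evidence is narrow and the fusion's role is untested, so she should refine both inputs by running the lines together with one virus batch.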